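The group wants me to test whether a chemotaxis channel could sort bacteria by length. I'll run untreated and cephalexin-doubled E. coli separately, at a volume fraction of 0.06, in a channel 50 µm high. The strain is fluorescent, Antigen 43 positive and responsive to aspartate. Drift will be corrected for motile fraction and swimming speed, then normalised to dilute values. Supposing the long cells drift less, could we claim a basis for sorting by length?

An antibiotic might simply leave fewer or slower swimmers, but the corrections cover that. I'm less comfortable with using a sparse sample as the reference for a packed one. Dividing by that reference removes differences that individuals carry on their own, and leaves in any side effect that grows with the number of encounters.

Adhesion is such an effect. For reasons still unexplained, cephalexin elongation can make Antigen 43 aggregation much heavier, even though isolated cells swim as usual. Clumps could lag in the gradient, although that bias hasn't been established. I might then announce a length sorter that really responds to stickiness. The supposed result would also be surprising: the little evidence from nonaggregating cells says that, at this depth, longer ones generate weaker collective flow and keep more of their chemotaxis.

So I couldn't make the claim yet. I'll first compare settling and microscopic clumping in both preparations at 0.06, over the longest channel run. If Antigen 43 is binding cells together, I'll use Δflu, which lacks it, for short and long cells alike. Untreated, that mutant must resemble the parent in chemotaxis and collective motion. Elongated, it must swim normally and stay dispersed. Only a drift difference that survives those checks will go into the case for sorting by length.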